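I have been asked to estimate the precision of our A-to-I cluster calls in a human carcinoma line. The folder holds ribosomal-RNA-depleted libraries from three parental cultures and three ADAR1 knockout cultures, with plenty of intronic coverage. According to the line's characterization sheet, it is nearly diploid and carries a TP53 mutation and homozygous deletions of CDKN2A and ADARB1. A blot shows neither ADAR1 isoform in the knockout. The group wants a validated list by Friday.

First I need to know whether anything in this knockout can still edit. Where ADAR2 is present, it can sustain nearly half of clustered Alu editing, mainly in introns, and false calls must be judged against an ADAR1/ADAR2 double knockout. But ADARB1 encodes ADAR2, and this line has no copy. The knockout already lacks both active enzymes, so the ordinary comparison is right.

I will find clusters of at least five sites in the pooled parental reads, then compute E = G/(A+G) over the same reference adenosines in both genotypes, setting aside poorly covered regions. A cluster passes if 1 − E(knockout)/E(parental) is at least 0.85. Essentially unchanged clusters are false, and the rest are ambiguous. Precision is the passing fraction of evaluable clusters, with the ambiguous ones added for an upper bound.

Reports on residual editing vary between labs, so I will also call clusters directly in the knockout and confirm that editing-type mismatches are no more common than C-to-T and G-to-A. I need no new cells and can start today.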